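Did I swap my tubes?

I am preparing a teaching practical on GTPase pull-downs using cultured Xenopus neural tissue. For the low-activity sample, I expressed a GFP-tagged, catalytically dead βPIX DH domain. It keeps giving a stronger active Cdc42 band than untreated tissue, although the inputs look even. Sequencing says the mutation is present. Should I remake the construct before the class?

Your tubes may be fine. Whenever a dead fragment stimulates a pathway, ask whether it soaks up an inhibitor of the native enzyme. Here the candidate is non-muscle myosin II, which keeps Dbl-family GEFs quiet by gripping their DH domains. Your mutant could be taking their place, leaving them free to activate Cdc42. Recloning would not change that.

Run GFP alone, wild-type DH and dead DH side by side, with comparable expression, medium and collection times. Work out active/total Cdc42 for each and divide by the GFP value. If both fragments give a similar boost, catalysis probably is not responsible.

For supporting evidence, try 50 µM blebbistatin for 30–60 minutes to free GEFs independently. You can also precipitate native βPIX with an antibody directed outside DH and see whether the fragments reduce the myosin IIB recovered per unit of βPIX. That alone is not proof, since active Cdc42 also weakens the interaction.

Experience varies from lab to lab, so verify this in your frog tissue before teaching it. Meanwhile, use GDP-loaded lysate as your low sample.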